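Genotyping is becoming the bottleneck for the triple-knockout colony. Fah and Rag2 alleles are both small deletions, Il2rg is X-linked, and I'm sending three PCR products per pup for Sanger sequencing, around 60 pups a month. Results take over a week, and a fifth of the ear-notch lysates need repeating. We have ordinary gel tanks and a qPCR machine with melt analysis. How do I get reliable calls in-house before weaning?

I'd move all three loci to short PCRs read by size or melt, using your already sequenced animals as controls. Notch at 10 to 14 days, which leaves a week for repeats.

Fix the lysates first, since too much tissue is a common cause of failure. Heat one 2 mm punch in 75 µl of 25 mM NaOH with 0.2 mM EDTA at 95°C for 30 to 45 minutes, then add 75 µl of 40 mM Tris-HCl at about pH 5. Use 1 µl per 20 µl reaction, and dilute failures fivefold before resampling.

Let deletion size decide each assay. For about 10 bp or more, run an 80 to 120 bp product on 4% agarose. For smaller deletions, melt a 60 to 100 bp product with a saturating dye such as EvaGreen, in 0.1 to 0.2°C steps if your machine allows. Heterozygotes have a distinctive curve, but the two homozygotes can look identical. To separate them, mix their products with an equal amount of wild-type product, denature, reanneal and melt again. Knockouts now look heterozygous, while wild types stay unchanged. Open these tubes well away from your PCR setup bench.

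Treat Il2rg the same way if it is a small indel, or use a three-primer PCR for a large deletion or insertion. Record sex, because males are hemizygous and an apparently heterozygous male signals a sexing error, mix-up or contamination.

Include each genotype and a water blank on every run, all prepared alike because salt shifts melting temperature. Validate blind on 20 to 30 sequenced samples, then reserve Sanger for ambiguous calls and new breeders. If a locus won't resolve, use a restriction digest where the deletion alters a site, or allele-specific probes if your machine reads two colours.

Finally, fix Rag2 and Il2rg in your breeders as soon as you can. Once both parents are null at a locus, their pups no longer need testing for it.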